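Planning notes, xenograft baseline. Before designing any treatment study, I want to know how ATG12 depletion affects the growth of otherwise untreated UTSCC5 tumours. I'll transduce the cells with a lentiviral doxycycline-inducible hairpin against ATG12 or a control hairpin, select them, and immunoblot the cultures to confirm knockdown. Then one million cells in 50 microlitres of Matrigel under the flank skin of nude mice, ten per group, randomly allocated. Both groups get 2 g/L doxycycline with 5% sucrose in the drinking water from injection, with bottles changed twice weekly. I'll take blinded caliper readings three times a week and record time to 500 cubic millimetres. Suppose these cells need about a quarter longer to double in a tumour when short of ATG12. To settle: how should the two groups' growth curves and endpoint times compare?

The blot only confirms knockdown in culture, so could it fade in the mice and erase the difference? Doxycycline is supplied throughout at a standard dose and refreshed regularly, so induction should hold. Cells that silence the hairpin would have an advantage, but a small one. Getting from the inoculum to 500 cubic millimetres takes roughly eight doublings, during which escapers would manage ten, a fourfold relative gain. If 5% escaped from the outset, they would make up about 17% of the final tumour and shorten the growth period by only a few percent. Hiding the effect would take early, widespread loss, which I have no reason to expect in freshly selected cells.

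Both groups should therefore form tumours, with curves that start together and progressively separate. On a log-volume plot, the ATG12 slope should be about 80% of the control slope. Depleted tumours should take roughly a quarter longer to reach 500 cubic millimetres, for example 50 days against 40, or somewhat less if both share an initial engraftment lag.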